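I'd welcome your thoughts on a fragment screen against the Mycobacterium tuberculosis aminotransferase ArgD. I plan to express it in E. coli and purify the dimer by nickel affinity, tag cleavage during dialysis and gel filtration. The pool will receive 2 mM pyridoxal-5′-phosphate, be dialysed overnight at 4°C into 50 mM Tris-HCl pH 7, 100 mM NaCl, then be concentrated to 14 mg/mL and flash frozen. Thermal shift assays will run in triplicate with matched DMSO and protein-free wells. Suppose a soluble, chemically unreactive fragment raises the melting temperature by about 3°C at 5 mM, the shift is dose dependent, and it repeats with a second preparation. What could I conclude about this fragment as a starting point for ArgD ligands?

A 3°C shift is well above typical replicate scatter of roughly a few tenths of a degree. Your controls cover DMSO and compound fluorescence, and the second preparation makes a batch quirk unlikely. After cofactor loading and dialysis, you should be screening mainly PLP-bound ArgD.

The buffer needs a moment's thought if you also assay in it. At pH 7 and room temperature, 50 mM Tris contains only roughly 4 mM free base. A neutral fragment will leave the pH alone, but 5 mM of a free acid could lower it by a unit or more, and a strongly basic amine could raise it by roughly 0.4. Either could move the melting temperature reproducibly and dose dependently. For such a compound, the shift needs to persist at matched pH.

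With pH unchanged, you have a credible hit that probably binds and stabilises folded ArgD, although its site, affinity and ability to inhibit remain unknown. It is a reasonable starting point to advance to ligand-observed NMR or calorimetry, an activity assay and crystallography.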